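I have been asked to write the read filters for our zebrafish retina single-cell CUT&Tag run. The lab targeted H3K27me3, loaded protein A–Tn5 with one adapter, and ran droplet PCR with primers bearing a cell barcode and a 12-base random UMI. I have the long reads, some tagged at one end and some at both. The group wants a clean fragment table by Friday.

My first instinct is to reject reads with identical UMIs, since random primers should almost never agree. But with one adapter, each strand has complementary ends. An untagged 3′ end can probably fold back and copy its own strand's barcode and UMI. I should therefore expect about four in five dual-barcode reads to match, even after many cycles. My filter would throw away around half the usable data.

I can use those copies for error correction instead. I'll reverse-complement one tag, correct the cell barcodes against each other, and set aside irreconcilable pairs. Exact UMI comparison would miss copies containing sequencing errors, so I'll plot edit distances and put a cutoff between the two peaks, where few within-cell shuffled pairs pass. Only matched pairs get a consensus UMI. Unmatched and single-barcode reads stay too, and I'll deduplicate on cell and insertion coordinates.

The expected fraction rests on mammalian cells and one platform, so I need to measure ours. I'll also confirm that matched reads have diverse UMIs and align once. An insert followed by its reverse complement really would be an artifact.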